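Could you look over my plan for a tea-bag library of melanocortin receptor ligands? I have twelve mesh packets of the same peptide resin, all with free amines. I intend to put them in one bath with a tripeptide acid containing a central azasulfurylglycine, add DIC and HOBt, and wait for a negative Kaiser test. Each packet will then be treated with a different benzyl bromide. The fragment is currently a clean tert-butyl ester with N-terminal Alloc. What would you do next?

Put Fmoc on the sulfonyl-bound hydrazide nitrogen before cleaving that ester. Otherwise, activation may deliver mainly the N-terminal residue to every packet while still giving a negative Kaiser test.

Stir with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane (1 hour at 0 °C, then 18 hours at room temperature). Purify, cleave with 1:1 TFA/dichloromethane for 1.5 hours, couple and cap. Two 30-minute baths of 20% piperidine in DMF then uncover the nitrogen, leaving Alloc intact. Confirm the full mass by test cleavage and LC-MS before alkylating.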